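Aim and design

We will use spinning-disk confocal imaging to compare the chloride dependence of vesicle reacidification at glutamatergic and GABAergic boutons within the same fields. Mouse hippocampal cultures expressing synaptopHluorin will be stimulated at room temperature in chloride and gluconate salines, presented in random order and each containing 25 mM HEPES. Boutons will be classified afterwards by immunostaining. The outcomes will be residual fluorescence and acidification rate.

Residual fluorescence at glutamatergic boutons in gluconate depends on how much HEPES is present during endocytosis. It persists at 25 mM, but is absent at 5 mM or when methanesulfonate is the substitute. GABAergic boutons reacidify normally despite substitution. The two-bath design would therefore exaggerate the difference in chloride dependence, even with identical buffering.

We will add a chloride and gluconate pair at 5 mM HEPES, and methanesulfonate at 25 mM. For each bouton class, traces will be normalised to the end of stimulation and their fitted endpoints compared with the corresponding chloride control. Rates will come from the decay of fluorescence protected from a rapid post-stimulus quench (pH 5.25, 45 mM MES replacing HEPES), with an unstimulated quench for reference.

Why should glutamatergic vesicles slow down with both substitutes? Our best guess is that departing chloride assists glutamate uptake, which keeps protons being pumped.

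We will report a difference between classes as chloride dependent only if it appears in both low-HEPES gluconate and methanesulfonate.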